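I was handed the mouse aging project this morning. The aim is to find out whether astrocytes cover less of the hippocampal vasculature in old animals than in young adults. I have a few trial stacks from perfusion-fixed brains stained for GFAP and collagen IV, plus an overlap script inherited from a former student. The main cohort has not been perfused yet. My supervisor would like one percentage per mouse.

A quick run of that script could understate coverage and even create an age difference. In fixed adult rat brain, the segments most thickly wrapped in GFAP often barely stain for collagen IV, pepsin notwithstanding, so a collagen mask leaves out the highest-scoring wall. That evidence is qualitative, and I don't know whether mice behave similarly. I need to find out before committing the cohort.

First, I need a vessel label that doesn't depend on collagen, and this choice matters most. Injected or perfused tomato lectin is convenient, but I could lose roughly two fifths of the vessel area. Gelatin–FITC–albumin can make GFAP patchy and shrink its stained area, possibly because of the 40 °C fixative, though that is untested. A cold-perfused fluorescent dextran–acrylamide cast should fill nearly everything and spare GFAP. Support for that ranking is thin, so I'll check the processed cast against CD31, especially inside GFAP sleeves, and compare GFAP staining with conventionally fixed brains.

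Second, I'll generate surfaces from the cast alone. Filling holes with GFAP would let my signal define its own denominator.

Third, in pilot mice of both ages, I'll compare how much GFAP-rich and GFAP-poor vessel is collagen-negative, matching depth and caliber.

Fourth, because the cast marks the lumen, I'll measure its offset from obviously apposed processes and lock in one contact distance.

Fifth, each mouse gets 100 × surface within that distance of GFAP / whole vessel surface.

Sixth, I'll rerun this on collagen-positive segments only. The difference estimates what a collagen mask would have cost at each age. If collagen proves continuous, it is usable after all.

Even equal coverage wouldn't show that old endfeet are normal. I'll reserve tissue for electron microscopy and isolated-vessel immunoblots, remembering that GFAP on those blots also reflects expression and attachment strength.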